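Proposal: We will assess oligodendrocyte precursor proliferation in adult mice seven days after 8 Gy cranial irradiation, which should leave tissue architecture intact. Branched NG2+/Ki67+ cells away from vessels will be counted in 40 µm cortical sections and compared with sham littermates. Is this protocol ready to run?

Review: Cell identity here hangs on a label carried over from undisturbed tissue. In new circumstances, such labels can collect populations that nobody originally examined. Listeria typing has this trouble: some strains give another serotype's PCR bands, swelling that serotype's tally however often the test is repeated. Your likely extras are microglia, whose division would be credited to precursors.

In young adult rats, dividing microglia rise about eightfold a week after 10 Gy, and can be NG2+ and branched in intact tissue. I can only suspect the same in mice, but your cells cannot be called precursors until it is checked. Please add Iba1 to both groups, require labeling around each scored nucleus in confocal stacks, and report the Iba1+ share. Count only nonvascular NG2+/Iba1− cells as presumptive precursors.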